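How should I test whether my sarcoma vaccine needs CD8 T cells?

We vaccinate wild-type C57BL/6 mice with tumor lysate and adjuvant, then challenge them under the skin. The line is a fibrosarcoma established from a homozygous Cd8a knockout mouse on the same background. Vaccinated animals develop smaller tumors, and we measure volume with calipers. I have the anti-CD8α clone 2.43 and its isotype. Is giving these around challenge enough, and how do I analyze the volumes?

Your line came from a Cd8a knockout mouse, so it cannot display the protein that 2.43 recognizes. Depletion becomes misleading when a tumor carries the antibody's target, because direct damage to the tumor can conceal the loss of immunity. That cannot happen through CD8α here, and ordinary depletion is the right experiment.

1. Randomize mice into four groups: vaccine with isotype, vaccine with 2.43, control with isotype, and control with 2.43. You need both control groups because CD8 cells may restrain the sarcoma even without vaccination.

2. Finish vaccinating, then begin antibody two days before challenge. A reasonable starting schedule is 100 µg every other day for two weeks, followed by weekly doses. Give the isotype on the same schedule.

3. Check depletion in blood around challenge and again during tumor growth, adjusting the dose if CD8 cells remain or return. Use a detection antibody that 2.43 does not block, so that coated cells are still counted.

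4. Measure all groups on a day chosen in advance, before the fastest tumors reach your humane endpoint. Confirm that tumors in depleted controls are well above the detection limit, leaving room to see protection.

5. For each antibody, calculate protection as mean log volume in controls minus mean log volume in vaccinated mice. Decide beforehand how to handle undetectable tumors, since zero has no logarithm.

6. Subtract protection under 2.43 from protection under isotype. This is the CD8 contribution, and the interaction term in a two-way model of log volume gives you its confidence interval.

You can then read the result at face value. If protection shrinks or disappears, CD8 cells contribute to it. If it holds up despite thorough depletion, and the interval is narrow, the vaccine can protect without them during challenge.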